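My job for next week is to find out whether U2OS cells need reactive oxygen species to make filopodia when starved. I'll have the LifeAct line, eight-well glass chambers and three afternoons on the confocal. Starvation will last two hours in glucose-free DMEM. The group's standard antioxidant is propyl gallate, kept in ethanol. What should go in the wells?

I'm being asked to subtract a whole class of molecules, but a scavenger may just move material from one member to another. If it moves it towards the signal, I'll be stimulating when I think I'm blocking.

Propyl gallate probably does just that, dismutating external superoxide to H₂O₂, which can enter cells. At 20 µM it gives starved U2OS cells more filopodia. Used alone, it would tempt me to report that oxidants aren't needed.

So I'll aim at H₂O₂ itself. Four wells make the core: fed, fed with 0.2 mM H₂O₂, starved, and starved with 60 µg/mL catalase. A fifth gets starvation with heat-killed catalase. The last three get propyl gallate, under fed, starved and starved-plus-catalase conditions, with ethanol matched everywhere. I'm looking for peroxide to induce filopodia, and for catalase both to suppress the starvation response and to erase the gallate boost.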